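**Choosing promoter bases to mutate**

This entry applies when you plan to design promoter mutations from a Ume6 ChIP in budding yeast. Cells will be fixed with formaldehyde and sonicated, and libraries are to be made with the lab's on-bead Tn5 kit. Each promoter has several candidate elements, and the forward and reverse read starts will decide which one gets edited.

1. Shear to 100–500 bp, immunoprecipitate, and attach adapters by ligation. Tn5 tagmentation puts many 5′ ends on the wrong side of Ume6, blurring the strand separation your choice depends on. This is known for only a few yeast factors, and the added coordinate error is unsettled.
2. Shift each strand inward by half the forward-to-reverse peak distance, because the strands flank the site. Edit the element at the summit.
3. If candidates lie almost side by side, use ChIP-exo 5.0, whose exonuclease trimming gives near-base resolution.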